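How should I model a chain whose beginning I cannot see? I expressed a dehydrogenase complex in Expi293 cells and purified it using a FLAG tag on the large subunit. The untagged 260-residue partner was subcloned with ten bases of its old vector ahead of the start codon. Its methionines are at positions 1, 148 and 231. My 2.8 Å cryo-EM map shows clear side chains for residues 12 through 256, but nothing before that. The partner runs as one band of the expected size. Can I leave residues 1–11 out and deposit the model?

Yes. Build what the density supports and report residues 1–11 as unmodeled, probably because they are mobile.

An invisible N-terminus deserves more suspicion when an untagged subunit has a methionine shortly after its start and is purified through a partner. Leftover vector bases may then shift initiation to that methionine, and the slightly shorter chain can assemble and pass for the whole protein. That situation calls for a clean construct and a comparison with a deliberately shortened one.

Your next methionine, however, is at position 148. A chain beginning there would lack 147 residues, or about 16 kDa, and would be obvious on your gel. It also could not supply the side chains you see from residue 12 onward. There is no early internal methionine to explain your gap, so you have no reason to reclone or make a deletion control for this deposition.

Deposit the full construct sequence, start the coordinates at residue 12, and run the usual geometry and map-to-model validation. In the paper, describe the segment as unresolved, since the map tells you nothing about its conformation.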